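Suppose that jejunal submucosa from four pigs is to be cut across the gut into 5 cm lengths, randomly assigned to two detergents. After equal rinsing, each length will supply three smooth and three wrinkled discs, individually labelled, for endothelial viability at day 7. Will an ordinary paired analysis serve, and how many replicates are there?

Pairing treats pieces of one organ as interchangeable. That fails when treatments fall on different kinds of tissue, because the comparison then measures anatomy as well. In pig jejunum, a lengthwise cut can separate smooth submucosa from wrinkled. Despite similar residual DNA and histology, smooth tissue supports about 40 percentage points more viability, enough to reverse a detergent ranking.

These cuts, however, run across the gut, and both regions are read under both detergents. Neither detergent gets more favourable material, so the usual pairing is valid.

Average each set of three discs, then subtract one detergent's value from the other's for the matching pig and region. Report each region's mean difference and confidence interval, with the four pigs as replicates.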